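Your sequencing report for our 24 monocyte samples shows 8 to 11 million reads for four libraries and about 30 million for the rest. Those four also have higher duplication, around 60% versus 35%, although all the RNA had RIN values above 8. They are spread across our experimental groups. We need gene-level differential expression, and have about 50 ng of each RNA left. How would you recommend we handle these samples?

I'd recommend making new libraries for those four from the remaining RNA. Duplication normally rises with depth, so higher duplication with fewer reads points to low library complexity, and sequencing them further would mostly reread the same molecules. They have roughly 3 to 4 million nonduplicate reads, versus about 20 million for the rest. Given the good RINs, the likeliest cause is low effective input or losses during preparation, followed by excess rRNA or adapter dimers.

Before using any RNA, compare the four with the others for library yield, adapter content, rRNA fraction, genes detected and position on a PCA plot. Duplication among weakly expressed genes, which dupRadar shows, supports low complexity. Adapter dimers in an otherwise complex library need only a 0.8 to 0.9× bead cleanup and resequencing. If the four detect similar numbers of genes and cluster normally, and you mainly need moderately to highly expressed genes, the existing data may be enough.

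For the remake, requantify the RNA by fluorometry, since absorbance can overestimate dilute samples. Use the original kit if it accepts 50 ng or less, and aim for 30 million reads. Include two or three successful samples to reveal any batch effect. If the kit needs more input, the cleanest option is to remake all 24 with one low-input kit, ideally with UMIs, using 10 to 20 ng each and keeping a reserve. Switching kits for only four can introduce more bias than it fixes.

Meanwhile, you can analyze all 24 in DESeq2 or edgeR, filtering low-count genes, then repeat without the four. Their spread across groups limits confounding, and similar fold changes would be reassuring. Don't remove duplicates without UMIs or downsample the good libraries. If remaking fails, limma's voomWithQualityWeights lets you keep the four while reducing their influence. When new data arrive, replace the old libraries and include preparation batch in the model.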